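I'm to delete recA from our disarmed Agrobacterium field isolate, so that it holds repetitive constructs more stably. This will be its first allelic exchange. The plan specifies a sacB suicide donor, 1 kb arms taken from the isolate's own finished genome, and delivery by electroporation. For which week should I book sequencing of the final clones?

Mismatched arms would be the usual worry, but these come from the recipient itself. What troubles my calendar is that everything waits on one rare event, which must happen before the incoming DNA is lost. A host that doesn't deliver that event stalls the job indefinitely. Some Agrobacterium strains, for no known reason, give no first crossover with methods that work in others. If ours is one, any booking will be too early, and extra weeks of sucrose screening will buy nothing.

I'll therefore book only after junction PCR shows integrants. If it shows none, I'll schedule a rebuild on replicating pVS1, with sacB and eforRed outside the arms and FRT-flanked spectinomycin resistance and sfGFP inside. That needs three days of selection, an overnight culture without antibiotics, and plating on M9 with spectinomycin and 10% sucrose. There is no established screening budget, so the date stays open until I have green, non-red colonies, confirmed by PCR and ready for Flp excision.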